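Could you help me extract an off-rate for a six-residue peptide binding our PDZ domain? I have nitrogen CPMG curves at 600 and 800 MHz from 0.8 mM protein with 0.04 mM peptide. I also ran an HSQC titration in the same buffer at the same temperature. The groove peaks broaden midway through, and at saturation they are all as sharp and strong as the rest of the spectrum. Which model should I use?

Use the ordinary two-state model, with the same R2 for the free and bound protein. That assumption causes trouble when the complex exchanges among conformations of its own, because the fit accounts for the extra bound relaxation by shrinking the bound population and so overstates Kd. The warning is binding-site peaks that stay weak near saturation. Yours recover fully, and the broadening midway is what ordinary exchange between free and bound protein produces.

Fit both fields together with a shared kex and a shared, floating bound population, pB. Give each residue one |Δω| in ppm and one R2 per field. Your peptide adds too little mass to change the tumbling much.

The off-rate is then koff = (1 − pB)kex. Calculate Kd = (1 − pB)(L/pB − P), using P = 0.8 mM and L = 0.04 mM, and make the routine comparison with your titration value. If you also want the on-rate, use kon = koff/Kd. Include the concentration uncertainties in your errors. Nothing you describe calls for extra relaxation parameters.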